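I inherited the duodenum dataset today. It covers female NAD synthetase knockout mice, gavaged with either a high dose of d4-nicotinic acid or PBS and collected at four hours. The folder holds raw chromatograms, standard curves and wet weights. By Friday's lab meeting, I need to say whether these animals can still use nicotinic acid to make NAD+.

Would the deuterium even survive a detour around synthetase? BST1 can strip the labeled base from nicotinic acid riboside and install endogenous nicotinamide, so tallying heavy NAD+ might overlook nearly everything made.

I'll calculate nmol/g for M+0 through M+4, corrected for natural isotopes, then take dosed minus PBS means with confidence intervals. A higher total means the pool expanded. If M+0 accounts for that difference, and both labeled nicotinic acid riboside and unlabeled nicotinamide riboside increase, I'll propose exchange. BST1's role in vivo remains unproven, and testing it means knocking that out too.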